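A catalytic mutant is supposed to reveal whether an enzyme's chemistry causes its effect. In yeast, however, a potent enzyme and its mutant can both halt growth when strongly expressed, probably because the mutant keeps a trace of activity. Their difference emerges at low expression. In general, a generous dose can let a weakened component imitate a working one.

Consider a worked case.

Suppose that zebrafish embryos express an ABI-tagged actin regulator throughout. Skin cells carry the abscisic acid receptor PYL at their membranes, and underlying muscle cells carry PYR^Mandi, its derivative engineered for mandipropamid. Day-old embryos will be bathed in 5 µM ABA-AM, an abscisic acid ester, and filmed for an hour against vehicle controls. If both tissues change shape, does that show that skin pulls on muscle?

The inference requires a lightly altered protein to be wholly unresponsive to a strong input. PYR^Mandi stands where the catalytic mutant stood, and ligand concentration replaces expression level. If it responds even slightly, muscle could change shape by itself, and a direct drug effect would be reported as mechanical coupling.

In cultured mammalian cells, 5 µM ABA-AM weakly induces PYR^Mandi–ABI binding, even with PYL competing. The reverse, mandipropamid activating PYL, is undetectable. The leak drops below 10% at about 200 nM ABA-AM, but uptake into embryos may differ, so both the leak and that dose need testing in fish.

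Treat embryos lacking the skin receptor with 5 µM ABA-AM, and look for ABI recruitment in muscle. Then run a dilution series through 200 nM, seeking a dose that recruits in skin alone. At that dose, true coupling should still deform muscle in embryos from which PYR^Mandi is omitted.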